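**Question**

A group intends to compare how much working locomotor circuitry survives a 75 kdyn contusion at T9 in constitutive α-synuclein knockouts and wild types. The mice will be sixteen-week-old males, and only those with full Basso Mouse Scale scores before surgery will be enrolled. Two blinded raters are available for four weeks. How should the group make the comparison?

**Model answer**

The obvious worry, that knockouts walk badly to begin with, is removed by the enrolment rule. What remains is that the deletion may affect how a hidden capacity is expressed. When an intervention weakens the expression, the capacity gets underestimated. In yeast, DTT stimulates membrane recycling but probably inhibits the tag cleavage used to detect it, so it can seem a poorer trigger than it is.

Here circuits reveal themselves through stepping, and α-synuclein influences the dopamine release that supports it. After contusion, knockouts can lag by about two points despite more spared axons and normal activity. Injury probably unmasks a compensated weakness, so ordinary scores would overstate their damage.

The group should keep drug-free scores for the recovery curve and add a test that bypasses release. On days 7 and 14, score both genotypes, inject the D1/D5 agonist SKF-81297 intraperitoneally at 1 mg/kg, and repeat the scoring after 15 minutes. Compare each genotype's change, preferably against vehicle. A passing improvement in knockouts only, without increased movement time, would suggest intact circuits short of drive.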